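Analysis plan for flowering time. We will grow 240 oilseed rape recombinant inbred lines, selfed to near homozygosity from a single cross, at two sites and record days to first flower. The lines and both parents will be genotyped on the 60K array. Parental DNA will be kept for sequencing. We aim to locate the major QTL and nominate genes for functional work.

Standard practice filters markers by call rate and compares parental alleles beneath each peak, which can miss that one parent lacks the genes. In doubled haploid rapeseed, a SNP can segregate cleanly across one known A05-for-C05 replacement while its neighbours fail. We will check for the same behaviour in these inbreds, using a practical procedure that has not been shown to beat alternatives.

The primary check will use unfiltered calls. Adjacent markers failing jointly in one parent and around half the lines will be coded as one presence-or-absence locus, overriding isolated clean calls, and tested against flowering time. Lines with heterozygous flanking markers will be set aside, as this scoring is not established for heterozygotes.

For each associated block, tenfold long reads from the affected parent will be aligned to the intact parent's assembly, omitting secondary alignments. Regional depth divided by chromosome mean should approach zero for a replaced segment and two for its homoeologue. Both junctions will be amplified and sequenced.

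Intervals with normal calls and normal depth at both homoeologues in both parents will proceed to allele comparison. For replacements, we will nominate deleted and duplicated genes.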